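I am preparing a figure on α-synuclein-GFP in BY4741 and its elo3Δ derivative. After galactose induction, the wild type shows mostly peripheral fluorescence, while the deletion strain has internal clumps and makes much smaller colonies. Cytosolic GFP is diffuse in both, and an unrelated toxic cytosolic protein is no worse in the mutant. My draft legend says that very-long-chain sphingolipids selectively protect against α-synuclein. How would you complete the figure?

Add a panel showing lipid-anchored GFP in both strains. Losing ELO3 displaces even this inert plasma membrane protein and can make it slightly toxic. Neither cytosolic control depends on membrane delivery, so neither can justify the word "selectively".

In your α-synuclein vector, express GFP with Ste18's last nine residues as its extreme C terminus. Make a Ras2 version too if you can. In BY4741, verify that it outlines the cell, leaves growth intact and roughly matches α-synuclein on a GFP blot.

Run it beside α-synuclein, A30P and cytosolic GFP. Photograph cells about six hours into induction and measure colonies after about three days. For every construct, plot elo3Δ growth divided by wild-type growth.

Expect the two readouts to tell different stories. The clumps will probably be shared, in which case your legend should attribute them to a general problem with membrane-targeted proteins. α-Synuclein may still have the lower growth ratio, and that additional loss is the part that could be selective. Evidence for such a gap is qualitative, so measure it across your own transformants.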